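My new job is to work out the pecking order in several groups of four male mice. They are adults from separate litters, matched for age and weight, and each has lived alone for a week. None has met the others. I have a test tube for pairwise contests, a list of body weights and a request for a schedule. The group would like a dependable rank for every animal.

A tube win arises whenever one mouse backs out, whether or not the pair has a relationship. Mine have none, and brief contests probably won't build one within a week. I could end up ranking noise.

So I'll book about six days for twelve resident-intruder encounters per group first, keeping everyone singly housed. Each pair gets 30 to 60 minutes in each partner's cage under dim red light. I'll time fleeing, avoidance, curling up and upright fending, then divide each mouse's defensive time by the pair's total. I expect the larger share to go with lower rank, and I won't predict from attacks or my weight list.

Then I need at least seven tube days, each with two round robins in opposite orders. I'll follow Elo ratings, compare rank stability and winning streaks with coin flips, and release only ranks unchanged for four round robins.

This advice comes from one lab's C57BL/6J males, and experience elsewhere is mixed. I'll count our own reversals to see whether it holds here.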